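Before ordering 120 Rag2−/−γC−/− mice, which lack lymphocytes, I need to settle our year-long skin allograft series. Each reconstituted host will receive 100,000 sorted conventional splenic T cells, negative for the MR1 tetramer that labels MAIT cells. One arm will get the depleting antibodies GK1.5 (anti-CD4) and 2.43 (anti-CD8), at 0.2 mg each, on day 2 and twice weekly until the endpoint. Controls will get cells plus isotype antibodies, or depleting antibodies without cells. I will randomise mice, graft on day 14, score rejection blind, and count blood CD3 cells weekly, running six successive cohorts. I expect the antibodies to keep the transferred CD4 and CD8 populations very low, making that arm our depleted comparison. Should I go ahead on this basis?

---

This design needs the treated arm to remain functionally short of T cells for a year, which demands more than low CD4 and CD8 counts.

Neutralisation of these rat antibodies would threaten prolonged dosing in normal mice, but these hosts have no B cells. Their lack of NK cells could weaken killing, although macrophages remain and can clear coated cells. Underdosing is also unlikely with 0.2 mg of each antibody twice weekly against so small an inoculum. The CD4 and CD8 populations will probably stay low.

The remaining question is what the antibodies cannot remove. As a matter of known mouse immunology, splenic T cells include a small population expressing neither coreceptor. Those are largely unconventional cells, however, such as γδ and NKT cells, whereas the stated inoculum is sorted conventional T cells. Essentially every transferred cell should therefore bear the target of GK1.5 or 2.43. Trace impurities accompany any sort and are not, by themselves, grounds to expect this arm to fail.

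Rebound is the other possible route, since lymphocyte-free hosts encourage surviving T cells to divide. The schedule deals with that. Treatment begins on day 2, while the population is still tiny, and continues twice weekly to the endpoint, leaving no antibody-free period for recovery. The year also covers six successive cohorts, so depletion in any one mouse has to last only through its own graft follow-up.

Bound antibody could hide CD4 or CD8 from a stain, but the weekly counts use CD3 and would register coated or coreceptor-negative cells alike. Hosts given antibodies without cells supply the baseline for those counts, and the isotype arm shows whether the same inoculum rejects skin when left intact. Randomisation and blind scoring cover the main sources of bias.

Sustained depletion is the reasonable expectation, and the treated arm is a sound depleted comparison. Go ahead with the order and run the series as designed.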